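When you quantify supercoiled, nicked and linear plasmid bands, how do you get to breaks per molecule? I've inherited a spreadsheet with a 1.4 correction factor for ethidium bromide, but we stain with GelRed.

Use the Poisson relationship: mean breaks per molecule = −ln(S), where S is the fraction still supercoiled. This allows for plasmids that have been nicked several times but run in the same band.

I wouldn't carry over the 1.4. It compensates for supercoiled DNA binding less ethidium, and depends on the plasmid and staining conditions, so measure your own for GelRed.

1. Integrate each band on an unsaturated image and subtract the local background.

2. Multiply the supercoiled intensity by your correction factor, then divide each band by the corrected lane total. This gives the supercoiled, nicked and linear fractions, S, N and L.

3. Calculate double-strand breaks per molecule as L/(1 − L).

4. Calculate single-strand breaks as −ln(S) minus the double-strand breaks. For example, S = 0.50, N = 0.45 and L = 0.05 gives 0.69 in total, of which 0.05 are double-strand and 0.64 single-strand.

5. Subtract the breaks calculated for the untreated control, since every prep contains some nicked plasmid. With a dose series, use the slope of breaks against dose.

To get the factor, run equal masses of uncut and fully nicked plasmid at perhaps 25, 50 and 100 ng. Linearised plasmid is a reasonable substitute if you have no nicking enzyme. Subtract the uncut lane's nicked signal from the fully converted band, then divide by the uncut lane's supercoiled signal. Split one mix and skip any clean-up so that the masses stay equal. Stain after the run, for both calibration and experiments, because GelRed in the gel can distort migration.

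Until then, use 1.0, state that it is uncorrected, and see whether 1.4 changes your conclusions. The estimates become unreliable once the supercoiled band falls below about 5% or a smear appears beneath the linear band, so lower the dose for those samples.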